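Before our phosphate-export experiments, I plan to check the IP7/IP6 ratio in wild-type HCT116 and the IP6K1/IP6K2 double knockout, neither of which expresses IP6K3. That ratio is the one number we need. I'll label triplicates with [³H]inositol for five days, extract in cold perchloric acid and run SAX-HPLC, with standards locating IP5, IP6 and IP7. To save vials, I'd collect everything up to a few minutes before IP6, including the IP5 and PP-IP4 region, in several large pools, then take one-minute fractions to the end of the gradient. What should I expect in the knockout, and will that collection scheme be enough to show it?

With IP6K1 and IP6K2 deleted and IP6K3 absent, the cells lack the enzymes that make 5-IP7, the dominant isomer. PPIP5K can still form some 1-IP7 from IP6, but that contribution is normally small. Wild-type cells should therefore show an IP7 peak of the order of a few percent of IP6, while the knockout should retain a large IP6 peak with IP7 at or near background.

One-minute collection across a whole SAX gradient serves to profile every inositol phosphate, including closely spaced early isomers. Here only two late peaks enter the result, and both remain finely sampled. Pooling happens after separation, so it cannot worsen their resolution. It does sacrifice the distinction between IP5 and PP-IP4, another IP6K product, but neither appears in the ratio.

Retention drift could matter if it carried the front of IP6 into the last pool. However, the standards locate IP6, and fine collection starts a few minutes ahead of it. Tailing of IP6 into the much smaller IP7 peak is a separate risk, but the one-minute fractions cover that valley and the baseline beyond it, so extra early vials would add no information.

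The labelling method relies on the tracer approaching equilibrium, so that counts reflect amounts. Five days in a dividing line such as HCT116 allows this, and IP7 turns over rapidly from IP6, so the two should share a specific activity. Differences in uptake or cell number between the lines then cancel in the ratio. Acid can hydrolyse pyrophosphates, but cold extraction limits that loss, and the wild-type triplicates will show whether IP7 survives the procedure.

The expected result is a clear wild-type IP7 peak that largely or entirely disappears in the knockout. If no peak rises above background, the knockout ratio is an upper bound set by the counting limit, which still demonstrates the loss. The collection scheme is sufficient for that comparison and should be run as planned.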